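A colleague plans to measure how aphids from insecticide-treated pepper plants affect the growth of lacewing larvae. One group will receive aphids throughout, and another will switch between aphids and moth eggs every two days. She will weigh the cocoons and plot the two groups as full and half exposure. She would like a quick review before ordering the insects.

Count the aphids removed under each schedule before assigning exposures. Offer the same surplus, subtract losses in predator-free dishes, and compare removal per living lacewing per aphid period.

Equal time need not mean half the intake. Adult Orius majusculus switching between moth eggs and young Spodoptera caterpillars every two days remove only about a third as many per prey period as on caterpillars alone. Whether lacewings do likewise is unknown.

Keep aphids alone as the worst case, add eggs alternating with no prey to show what the aphids contribute, and plot cocoon weight against measured removal.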